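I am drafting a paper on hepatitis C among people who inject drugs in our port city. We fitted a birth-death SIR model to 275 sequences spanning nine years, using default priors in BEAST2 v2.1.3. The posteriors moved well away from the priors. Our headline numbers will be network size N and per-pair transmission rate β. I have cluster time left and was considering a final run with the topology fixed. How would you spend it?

Spend it on approximate Bayesian computation with a tree-shape kernel. Your N could be around five times the truth and your β a tenth of it, and neither shifted posteriors nor a fixed topology protects you. The kernel approach usually improves both, though your removal and sampling estimates should still come from BEAST2.

Start from a bifurcating maximum-likelihood tree, rooted and dated. At each proposal, simulate ten trees and subsample them randomly to 275 tips. Ladderize everything and give each tree unit mean branch length.

For every cross-tree pairing of internal nodes, evaluate Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright), with d² the squared distance between their child branch lengths. Tips and differing child configurations score zero. Sum to get K, then average K(A,B)/√[K(A,A)K(B,B)] for k.

With uniform priors, make 10,000 symmetric proposals, accepting proposal t with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t).

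Labs disagree about how general this problem is. Reserve time to benchmark both methods on synthetic alignments modeled on your cohort.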